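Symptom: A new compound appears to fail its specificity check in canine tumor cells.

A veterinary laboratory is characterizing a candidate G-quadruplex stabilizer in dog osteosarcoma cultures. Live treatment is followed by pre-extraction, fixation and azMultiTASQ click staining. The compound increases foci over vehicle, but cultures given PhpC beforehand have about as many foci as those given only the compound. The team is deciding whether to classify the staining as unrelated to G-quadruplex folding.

Repeat the experiment with a PhpC-only culture, and judge the combination against that culture before rejecting the compound. Although PhpC is a destabilizer, it can itself multiply cytoplasmic azMultiTASQ foci around fourfold and lift nuclear counts slightly. Equal totals may therefore conceal a much smaller contribution from the candidate. This behavior is not well established across cell types, and the added culture will show whether dog cells share it.

1. Set up vehicle (V), candidate (L), PhpC (P) and PhpC plus candidate (PL) together.
2. Give 20 µM PhpC one hour early, then continue for four hours with the lowest subtoxic candidate dose that reliably adds foci.
3. Score nucleus and cytoplasm separately at constant thresholds, omitting nucleoli.
4. From each independent run's means, obtain R = (PL/P)/(L/V), and test log R across runs.

Folding dependence is supported when the candidate clearly raises counts and R stays below one. State P/V as well. To exclude a purely arithmetic effect or a counting ceiling, verify that PL − P is less than L − V and that spots have not merged.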